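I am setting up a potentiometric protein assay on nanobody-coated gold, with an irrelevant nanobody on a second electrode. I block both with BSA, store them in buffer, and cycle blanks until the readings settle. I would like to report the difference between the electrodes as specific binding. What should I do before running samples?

Soak both electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and take fresh baselines. Despite BSA, a control's potential can rise after contact with proteins that rinse away. Buffer blanks miss this, and subtraction carries it into your result. Support for the soak is narrow, so challenge soaked and unsoaked controls with your full analyte range and analyte-free matrix. Before subtracting, confirm that soaked controls stay within blank scatter and sensors still respond. Choose another dilute protein blocker if you are assaying lysozyme or egg residues.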